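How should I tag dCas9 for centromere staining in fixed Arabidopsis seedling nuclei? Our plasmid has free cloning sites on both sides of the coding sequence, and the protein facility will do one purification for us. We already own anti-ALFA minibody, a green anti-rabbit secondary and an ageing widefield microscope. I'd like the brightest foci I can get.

**Best answer:** With one preparation, you must commit to a copy number without seeing the response curve. Repeated labels can disappoint in both directions, since a few recruit little detector and too many may disable their carrier. On dCas9, a cautious three ALFA tags per side would leave your foci at about half strength, while an ambitious twelve per side gives weaker labelling and more background, possibly through impaired binding.

Clone six tags into each site. With minibody plus secondary, signal tracks copy number almost proportionally from three to twelve, so this gives about twice the brightness of three per side. Sharing the twelve between the ends is also slightly better than putting them all at the N terminus. Use five-residue glycine-serine linkers to reproduce the best tested layout, but expect the gain to come from the copies, as short linkers contribute nothing measurable.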